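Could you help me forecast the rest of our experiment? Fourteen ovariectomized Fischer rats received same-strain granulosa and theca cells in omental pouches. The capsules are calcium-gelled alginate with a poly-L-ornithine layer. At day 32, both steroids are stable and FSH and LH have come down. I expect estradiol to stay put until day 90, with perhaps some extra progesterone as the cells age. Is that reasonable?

Assay estradiol every week until day 90, and allow for a partial fall beginning around day 40-60 with flat progesterone. Gonadotropins can remain suppressed and capsules intact, viable and barely fibrotic throughout, so those checks cannot confirm your forecast. Only your measurements can, because labs get conflicting results for unexplained reasons, and uncoated subcutaneous beads can sustain output. Should estradiol drop by itself, investigate the gel before luteinization, and stain explants for mineral. Then run strontium-crosslinked capsules beside calcium ones. That substitution may avert both calcification and decline, although evidence is sparse and the mechanism unproven.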